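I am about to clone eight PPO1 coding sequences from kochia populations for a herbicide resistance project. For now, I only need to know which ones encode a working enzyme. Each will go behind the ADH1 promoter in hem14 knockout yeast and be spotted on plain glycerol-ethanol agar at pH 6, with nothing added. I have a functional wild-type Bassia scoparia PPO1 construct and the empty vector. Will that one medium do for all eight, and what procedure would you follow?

Yes, one medium will do. The pH has to be chosen compound by compound when you are inhibiting this yeast with herbicides: saflufenacil acts more strongly at pH 3 and carfentrazone at pH 6, and a poor match can let a sensitive strain look resistant. Your plates contain no inhibitor to be weakened. They ask only whether a gene replaces the missing yeast enzyme, and using the same agar throughout makes that comparison fair.

1. Sequence each finished plasmid, so that a cloning error is not mistaken for a defective natural allele.
2. Transform the eight constructs and both controls into the same batch of cells. Recover them on selective glucose medium with the supplements your heme-deficient host normally needs, so that inactive clones survive too.
3. Pick three independent transformants for each plasmid. A single colony can have an unrelated respiratory defect.
4. Grow them up, then wash the cells to remove glucose and supplements, which can support some growth after spotting.
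5. Adjust the suspensions to equal density and make tenfold serial dilutions.
6. Spot them on your glycerol-ethanol agar, including both controls on every plate. Spot the recovery medium as well to show that live cells were delivered.
7. Incubate at 30 °C and inspect over several days, as growth on these carbon sources is slow. The wild-type construct should grow and the empty vector should not.
8. If a clone grows only on the recovery medium, check that its protein is made before calling the enzyme inactive.

Go ahead with the pH 6 plates, and count a clone as functional when its transformants reproducibly grow where the empty vector cannot.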